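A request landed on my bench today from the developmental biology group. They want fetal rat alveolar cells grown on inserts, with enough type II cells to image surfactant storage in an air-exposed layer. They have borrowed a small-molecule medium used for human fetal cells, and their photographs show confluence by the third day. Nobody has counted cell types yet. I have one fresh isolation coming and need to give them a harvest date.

I must first find out when type II numbers level off under liquid, and let that set the airlift. In human fetal cultures, these cells keep accumulating well after confluence and fare better submerged, so lifting a newly closed layer leaves fewer. The approach there is 7–14 days submerged to build numbers, then 7–14 days in air for maturation. Rat cells may behave differently, so the harvest date stays provisional.

I will fix submerged inserts on days 3, 7, 14, and 21 and plot 100 × type II cells / total nuclei. I also need cells per area, since losing neighbors would inflate the percentage. HTII-280 is a human marker, so I need one validated for rat, and I should distrust surfactant proteins alone because immature cells can express them broadly.

At the plateau I will lift the main set for a week, then examine junctions and phosphatidylcholine. Sister inserts lifted on day 3 or left covered, all collected together, will tell me whether waiting helps in this species. If the cells turn spindle-shaped, I will revisit the medium.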